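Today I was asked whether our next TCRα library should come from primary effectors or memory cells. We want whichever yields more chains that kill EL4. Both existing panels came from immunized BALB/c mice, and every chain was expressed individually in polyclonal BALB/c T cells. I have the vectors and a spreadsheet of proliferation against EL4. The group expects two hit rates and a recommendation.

T cells that kill a tumor do not always proliferate measurably against it. My spreadsheet could therefore omit about half the chains we want, and I cannot assume the omissions fall equally on both panels. Before comparing sources, I need a better count of killers.

The essential addition is C57BL/6 spleen, which shares H-2b with EL4 and may stimulate better through its professional antigen-presenting cells. I will expose these splenocytes and BALB/c controls to mitomycin C at 25 µg/mL for 45 minutes at 37°C, wash three times, and seed 300,000 per round-bottom well with 100,000 responders.

EL4 stays in because spleen may lack some of its antigens. It and syngeneic A20 get 50 µg/mL for 60 minutes, followed by washing. They go into flat-bottom wells at 50,000 per 100,000 responders, beside responder-only wells. Everything runs in 200 µL triplicates for 72 hours before a tetrazolium readout, with an independent repeat.

I will score the assays separately using ANOVA and Tukey's correction. The allogeneic signal must significantly exceed that chain's backgrounds as well as the allogeneic signals from untransduced and vector-only cells. Success in either assay makes a chain a candidate.

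Candidates then spend 24 hours with untreated fluorescent EL4 at 2:1. After propidium iodide staining, I will calculate dead fluorescent targets over total fluorescent targets. A chain enters my hit count only if it kills significantly more than control T cells and leaves A20 unharmed.

Each source's rate will be confirmed killers divided by chains screened. Since the expected loss is poorly established, I will list both proliferation calls beside killing and also test double negatives from each panel, all of them if feasible. The recommendation waits for that table.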